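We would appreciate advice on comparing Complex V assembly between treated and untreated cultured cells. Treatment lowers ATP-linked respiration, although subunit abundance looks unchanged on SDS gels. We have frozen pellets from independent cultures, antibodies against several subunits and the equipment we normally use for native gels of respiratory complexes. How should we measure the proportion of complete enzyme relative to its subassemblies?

The choice that matters most is to use high-resolution clear-native PAGE from the outset. Conventional blue-native gels rely on Coomassie G-250, which can pull F1 away from Fo. The released piece resembles an assembly intermediate, so you would underestimate assembly, possibly by different amounts in treated and untreated cells. Detergent controls that all contain dye cannot exclude this. In the clear-native system, mixed detergent micelles carry the negative charge instead.

1. Solubilise the pellets on ice for 15 minutes in 50 mM bis-tris, pH 7.0, with 1 M 6-aminocaproic acid and 0.5% dodecyl maltoside (DDM). Optimise from 1–2.5 g DDM per gram of protein and use one ratio throughout.
2. Spin for 20 minutes at 16,000 × g. Mix the supernatant with one-tenth volume of 50% glycerol and the same volume of 0.1% Ponceau S.
3. Prepare Coomassie-free buffers near pH 7.0. The cathode needs 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. The anode needs 50 mM bis-tris-HCl.
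4. Apply 5–10 µg of protein to a 3–12% gel topped with a 3% stack. Run at 4°C and no more than 15 mA, raising 100 V to 200 V after the stack. Keep the front on the gel.
5. Transfer and detect ATP5A. Look for holoenzyme near 610 kDa, F1 near 390 kDa and unassembled subunit near the front. Enzyme missing its mitochondrially encoded subunits can appear near 550 kDa.
6. Report holoenzyme signal over total lane ATP5A signal as a semi-quantitative assembled fraction.

Verify the holoenzyme with an ATP8 antibody, and check that healthy untreated cells have little free F1. Cells without mitochondrial DNA will show where true subassemblies run.

Dye-induced splitting has been reported independently, but only qualitatively, and it spares some samples. No correction factor exists. To check your own material, divide one extract between both systems and look for F1 that appears only with Coomassie.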